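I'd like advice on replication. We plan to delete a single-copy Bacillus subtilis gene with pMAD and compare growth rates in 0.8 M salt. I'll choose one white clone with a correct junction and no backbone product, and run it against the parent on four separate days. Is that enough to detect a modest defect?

That depends on your daily scatter, but first notice that every replicate inherits one identification, made by looking at one locus. Repetition reduces noise while faithfully reproducing any mistake in what the sample is. If your clone expressed the gene from somewhere else, extra days could simply make you more confident of a falsely small defect.

For reasons nobody has established, some pMAD deletion clones carry a copy of the target at a new site, even from a single-copy parent. Your junction and backbone results wouldn't expose it.

Before booking the plate reader, test several independent clones with a gene-specific primer pair entirely inside the deletion. Use parental DNA and water as controls, and show that each preparation amplifies another locus. Restreak and retest any with a band, dropping those that keep it. Then spread your four days of measurements across the clones that lack the internal product.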